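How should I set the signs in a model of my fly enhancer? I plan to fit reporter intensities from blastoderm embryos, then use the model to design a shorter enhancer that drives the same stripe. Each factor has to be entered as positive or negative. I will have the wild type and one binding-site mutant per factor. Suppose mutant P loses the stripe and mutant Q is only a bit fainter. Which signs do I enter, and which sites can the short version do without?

Most people would enter P as a strong activator and Q as a weak one, then design around plenty of P sites. That model could fit all your measurements and still be wrong about what drives the stripe.

Embryo reporters of the even-skipped stripe 2+7 enhancer show how. Mutate the predicted Caudal sites and stripe 2 is gone. Mutate the Hunchback sites and it is a little weaker. Mutate both and it comes back, because the sequences at the Caudal sites serve to block Hunchback repression. Two positive terms cannot predict that recovery. It isn't established that your enhancer works this way, but your planned data could not tell you, so get the following before fixing signs.

1. Pick a candidate repressor with sites in the enhancer. It should be expressed in the stripe's cells and repress in some other setting. If Q qualifies, start there. Its faint single mutant does not disqualify it.
2. Make a construct with both the P sites and the candidate's sites mutated.
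3. Integrate it, both single mutants and the wild type at the same genomic site, and quantify the stripe in each.
4. Ask whether the candidate mutation restores the stripe in the P mutant, and whether it raises the stripe when P is intact.

Restoration with no rise in the intact background indicates counter-repression. Model the candidate as a repressor whose effect is blocked by the P sequences. In your short design, dropping those sequences while keeping the repressor's sites would be expected to cost you the stripe.

If the mutation raises expression in both backgrounds, give the candidate an ordinary negative term, and don't take the rescue as evidence of blocking.

If nothing comes back, P could be activating or restraining some other repressor. In that case, leave its sign unfixed and keep its sites in your design.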